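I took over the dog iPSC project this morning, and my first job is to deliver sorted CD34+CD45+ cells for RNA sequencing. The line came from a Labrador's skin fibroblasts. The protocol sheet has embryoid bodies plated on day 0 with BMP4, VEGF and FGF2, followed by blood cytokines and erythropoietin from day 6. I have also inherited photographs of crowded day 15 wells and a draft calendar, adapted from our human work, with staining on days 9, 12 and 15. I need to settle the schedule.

Following that calendar, I could find almost no double-positive cells and wrongly conclude that this line cannot make them. All three dates may fall after they have gone. In these dog cultures, they show up around days 6–7 and can be lost by day 9, leaving CD45+ cells and a growing erythroid population. The crowded photographs therefore tell me little.

My instinct is to give the cytokines time to work, but progenitors are already emerging when I add them. I will provisionally book day 7, counted from plating, roughly a day after I expect the first round cells.

That window comes from a single protocol and apparently one line, so I will first stain wells every day from day 5 to day 9. For floating and adherent fractions separately, I will calculate yield as viable cells per well times the double-positive fraction.

I will return the floating cells when feeding on day 6, then sort live double-positive singlets on the best day. If the sequencing needs more material, I will plate more wells and keep the date.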